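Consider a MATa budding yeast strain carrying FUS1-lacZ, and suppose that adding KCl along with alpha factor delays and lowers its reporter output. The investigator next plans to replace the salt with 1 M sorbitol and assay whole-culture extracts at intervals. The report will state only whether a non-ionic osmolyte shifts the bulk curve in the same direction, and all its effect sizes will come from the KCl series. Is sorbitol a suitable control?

Sorbitol is suitable here, and the control can be run in the usual way.

The choice of osmolyte becomes a problem when an experiment assigns signaling states to individual cells or attributes the size of a decrease to signaling. With 10 µM alpha factor added at the same time, 1 M sorbitol kills about a third of cells within two hours. Such work should default to 0.75 M KCl, which gives about fivefold less death, with viability measured under the combined treatment.

This investigator asks only about the direction of a bulk response. For that purpose sorbitol works: it gives the same qualitative answer as KCl, a delayed and dampened mating reporter. Death could contribute to the lower signal, but no effect size will be taken from this series. Substituting another salt would also defeat the purpose of a non-ionic control.

Split a log-phase culture, give one half pheromone and the other pheromone with sorbitol, and sample both on the schedule used for KCl. Assay β-galactosidase as usual, and report whether the sorbitol curve rises later and stays lower.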